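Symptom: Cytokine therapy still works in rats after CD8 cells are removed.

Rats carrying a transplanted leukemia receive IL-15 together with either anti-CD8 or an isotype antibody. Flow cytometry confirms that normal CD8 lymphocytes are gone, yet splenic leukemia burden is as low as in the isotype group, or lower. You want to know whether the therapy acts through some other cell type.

Possible cause: The leukemia may express CD8, whatever its lineage. The antibody could then suppress it directly and conceal the loss of protective lymphocytes.

Check: Stain the inoculum and leukemia from untreated rats with the depleting clone, excluding host lymphocytes and using normal splenocytes as a positive control.

Remedy: If the leukemia stains, repeat with a CD8 knockout version, after verifying that it grows, responds to therapy and is not directly affected by the antibody. Meanwhile, record the role of CD8 cells as undetermined. If both samples are negative, interpret the depletion normally.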